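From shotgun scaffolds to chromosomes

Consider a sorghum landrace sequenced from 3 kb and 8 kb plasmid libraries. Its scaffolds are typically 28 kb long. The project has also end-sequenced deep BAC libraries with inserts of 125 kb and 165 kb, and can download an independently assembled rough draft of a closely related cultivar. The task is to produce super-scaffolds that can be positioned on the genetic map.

The scaffolds must be lengthened before the BAC ends are used. Each clone spans four to six scaffolds, so direct linking sorts neighbors into separate, interleaved chains. Each chain records the others' sequence as gaps, and the assembly can approach twice its true length even with dense ends.

The cultivar's draft supplies the missing intermediate links, because independent assemblies mostly break in different places.

1. Exhaust the plasmid pairs, smallest inserts first.
2. Verify collinearity against genetic maps, since borrowed order can conceal rearrangements.
3. Align the assemblies, setting the identity cutoff from single-copy divergence, and chain hits into unique anchors by dynamic programming.
4. Join landrace scaffolds anchored consecutively on one cultivar scaffold, requiring two pieces of evidence. Transfer order, orientation and approximate gaps. Never transfer bases, which would corrupt polymorphism calls.
5. Add the 125 kb BACs, then the 165 kb BACs, then the map.

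Without a suitable relative, 40 kb fosmid ends replace steps 2 to 4. Experience with this approach is narrow, so check marker order and compare the final span with a genome size estimated from the original scaffolds plus unassembled reads.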